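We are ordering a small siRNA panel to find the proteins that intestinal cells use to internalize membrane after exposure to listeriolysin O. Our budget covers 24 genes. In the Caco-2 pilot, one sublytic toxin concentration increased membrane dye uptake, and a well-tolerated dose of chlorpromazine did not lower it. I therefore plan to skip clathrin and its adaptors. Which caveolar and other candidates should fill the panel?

A panel chosen now could omit the very genes you need. Chlorpromazine may make an otherwise sublytic toxin dose damaging, and fluorescence from injured cells could conceal real inhibition. This is not established for your system, but checking costs less than a misdirected screen.

Before ordering, repeat the pilot with a toxin dilution series reaching well below your current concentration. Include vehicle, drug only, toxin only and the mixture at each level. Score the propidium iodide-positive fraction while uptake is occurring, paying closest attention to the mixture. A usable level gives measurable stimulation, less than roughly 5% permeabilization and no added injury from the drug. Switch inhibitors if there is none.

At usable levels, divide F(t)/F(0) with toxin by F(t)/F(0) without it, keeping the drug treatment matched, and compare curve areas within each run.

If inhibition emerges, include clathrin heavy chain, AP-2 and dynamin-2 as candidates. Favor other routes only if several unrelated, demonstrably active perturbations fail across doses in intact cells. Carry the damage measurement into the screen too.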